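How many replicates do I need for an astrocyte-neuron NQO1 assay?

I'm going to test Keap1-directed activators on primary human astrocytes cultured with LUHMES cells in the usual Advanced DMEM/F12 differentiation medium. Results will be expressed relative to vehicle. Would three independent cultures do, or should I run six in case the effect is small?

Settle the medium before the number. Expect essentially no induction in those co-cultures, even with six replicates. Your medium also increases basal Nrf2-dependent NQO1 in astrocytes, and expressing everything relative to vehicle masks that.

Run astrocytes without neurons in maintenance medium, your medium and Neurobasal/B-27, using 10 nM CDDO-Me versus 0.1% DMSO for 30 hours. Look at absolute baselines as well as induction. If yours gives a high baseline and flat response, try Neurobasal/B-27 before tinkering with supplements. Then test whether the co-culture differentiates and responds in it, and size your experiment from that pilot.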